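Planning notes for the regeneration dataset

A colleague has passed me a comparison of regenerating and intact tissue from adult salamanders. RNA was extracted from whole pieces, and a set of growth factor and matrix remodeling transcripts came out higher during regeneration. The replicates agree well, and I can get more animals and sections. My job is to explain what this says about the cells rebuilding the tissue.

My first instinct is to divide the credit among mesenchyme, epidermis, endothelium and leukocytes, but that omits red cells. In adult newts, nucleated erythrocytes make up roughly nine in ten blood cells and express TGFβ1, BMP2 and matrix metalloproteases. They pool in dilated stump vessels and later clump in the blastema, so bulk expression can rise while resident cells stay the same.

That picture rests on one species, and other labs report mixed results. I need to test it here.

First, I'll measure my targets in whole blood beside regenerating and intact tissue.

Second, if blood is positive, I'll separate erythrocytes from leukocytes. The newt recipe is to wash on a 15 µm mesh, then spin the retained cells through 30% Ficoll at 100 g for 20 minutes. I'll adjust for our species' cell size and confirm purity microscopically. Assaying these cells requires controls without reverse transcriptase, since they contain genomic DNA.

Third, and most important, I'll localize the transcripts at the sampled stage by in situ hybridization. Protein staining could mislead me because proteins move. I'll identify erythrocytes and vessel walls, run negative controls for autofluorescence, and score whether positive cells are inside vessels. A stained nucleus doesn't make a cell resident.

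Fourth, I'll measure adult globin in every sample and calculate with linear quantities:

Erythrocyte share ≈ (target/globin in purified erythrocytes) ÷ (target/globin in tissue).

This is unvalidated and treats circulating and local red cells as alike. Their expression varies with maturity and seems to shift near wounds, so I'll compare the estimate with my sections.

Until the source is located, I'll report whole-tissue enrichment and name both accumulated erythrocytes and resident cells as possibilities. I won't call a blood signal contamination, since it might be functional, although secretion is only inferred and no requirement for regeneration has been shown.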